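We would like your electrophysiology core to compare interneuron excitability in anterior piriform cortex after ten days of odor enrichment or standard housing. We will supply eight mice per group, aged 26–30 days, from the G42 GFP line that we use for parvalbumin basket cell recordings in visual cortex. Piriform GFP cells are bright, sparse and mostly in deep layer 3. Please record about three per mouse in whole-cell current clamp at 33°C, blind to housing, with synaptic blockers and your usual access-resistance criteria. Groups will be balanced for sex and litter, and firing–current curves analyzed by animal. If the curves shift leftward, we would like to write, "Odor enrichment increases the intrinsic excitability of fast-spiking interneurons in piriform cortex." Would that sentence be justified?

Let's see what a leftward shift would rest on. Blinding and balancing for sex and litter cover the obvious biases, and analyzing by animal avoids counting three cells as three mice. The blockers make "intrinsic" reasonable, and the access criteria guard against recording quality driving the curves. The mice are still maturing at 26–30 days, but littermates across groups should share that.

That leaves "fast-spiking," and so far the only evidence for it is that the cells are green. Why does that work in your visual cortex recordings? G42 is a Gad1 transgene, so GFP isn't driven by the parvalbumin promoter. It happens to be expressed in a subset of parvalbumin cells in neocortex. Piriform is three-layered paleocortex with its own mix of interneurons, and nothing guarantees that the transgene picks out the same type there.

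Does their appearance help? Deep layer 3 does contain fast-spiking multipolar cells, but it also contains regular-spiking interneurons, and being bright and sparse doesn't distinguish them. So you could have a real effect in a different cell class. Or the label could be mixed, and with about 24 cells per group, a few extra low-threshold, high-resistance cells on one side could shift the average curve without any cell having changed. Blinding wouldn't prevent that.

Fortunately, the current steps already give us spike width, afterhyperpolarization, adaptation and maximum sustained rate. Those test "fast-spiking" more directly than parvalbumin staining would. I wouldn't wait until the end to look, though, because if few green cells qualify, you will have spent sixteen mice on a population you didn't intend to study. Enrichment might also alter firing, so the definition should be fixed beforehand and shouldn't depend on rheobase, which is part of your outcome.

So the sentence wouldn't be justified by GFP and a shifted curve alone. Let's first record a dozen or so piriform GFP cells from a few standard-housed mice, then apply preset fast-spiking criteria, blind, to every cell in the main comparison. If the cells qualify and their curves shift, you can write it, specifying that they were G42-labeled. If the pilot cells mostly don't qualify, you will need a different label before starting enrichment.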